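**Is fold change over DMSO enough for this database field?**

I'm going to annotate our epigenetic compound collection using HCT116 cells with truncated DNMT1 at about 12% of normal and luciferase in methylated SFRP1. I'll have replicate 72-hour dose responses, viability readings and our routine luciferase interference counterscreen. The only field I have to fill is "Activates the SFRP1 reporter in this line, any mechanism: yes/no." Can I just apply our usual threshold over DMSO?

The words "in this line, any mechanism" settle it. Your database field describes exactly what the assay measures, so your usual threshold is appropriate.

People get into difficulty with these cells when they turn reporter activation into a broader claim. With so little DNMT1, and that truncated, the line responds to EZH2, EED and class I HDAC inhibitors given singly, even though the SFRP1 promoter keeps its methylation. Someone who labeled every active compound a demethylating agent would overcount. Someone who assumed equally strong induction in parental HCT116 would also be misled, as methylated genes there respond only marginally to moderately to those drugs.

Your annotation makes neither claim. If an EZH2 inhibitor in your collection clears the threshold, it really does activate that reporter in those cells, and "yes" is as correct for it as it is for decitabine.

Normalize to DMSO, apply your normal replicate, viability and interference criteria, and enter "yes" for every compound that passes.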